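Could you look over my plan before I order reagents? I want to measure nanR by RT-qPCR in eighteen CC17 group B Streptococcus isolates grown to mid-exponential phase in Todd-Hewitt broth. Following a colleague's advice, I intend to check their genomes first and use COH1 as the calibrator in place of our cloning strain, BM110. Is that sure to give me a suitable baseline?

It removes a known bias, and COH1 is the right first choice. Like about 90% of CC17, it has SagCOH1II, a restriction-modification system whose methylation upstream of nanR increases that gene's mRNA. The system also rejects foreign plasmids. Its absence makes BM110 handy for cloning and too low in nanR to serve as the lineage baseline.

That doesn't guarantee that all eighteen will match COH1. Expect any noncarriers to read lower, and allow for ordinary variation between strains.

1. Search every assembly for SagCOH1II, making sure that your search finds it in COH1.
2. Confirm methylation by incubating genomic DNA with Cfr13I for 1 h at 37°C. DNA modified by the system resists cutting, while your BM110 control will be digested.
3. Collect all cultures at one OD600 and quantify nanR relative to gyrA.
4. Display the results in two groups according to carriage.

Where isolates share the calibrator's active systems, this bias is unlikely and one reference is reasonable. Order the reagents and proceed with COH1.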